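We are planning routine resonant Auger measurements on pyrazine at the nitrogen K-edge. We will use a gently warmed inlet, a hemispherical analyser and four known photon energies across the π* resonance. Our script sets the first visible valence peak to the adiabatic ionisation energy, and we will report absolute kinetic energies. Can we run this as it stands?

Your script identifies its standard by order of appearance. Any such rule fails silently if the conditions weaken the true first member of a series, because the next inherits its label.

Nuclear motion after core excitation can do this to a vibrational origin, and exciting equivalent nitrogens may activate further modes. Your kinetic energies would then be too high. I cannot say that it happens in pyrazine, so add a check.

Take a calibrated direct valence spectrum and compare each isolated participator band with it, at matched resolution, at all four energies. Point the script at a clear peak in the band that changes shape least, even if its energy is less precisely known, and supply that same peak's direct binding energy. Keep the origin only if it remains clearly identifiable. If no isolated band is stable, calibrate from off-resonance spectra with unchanged analyser settings.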